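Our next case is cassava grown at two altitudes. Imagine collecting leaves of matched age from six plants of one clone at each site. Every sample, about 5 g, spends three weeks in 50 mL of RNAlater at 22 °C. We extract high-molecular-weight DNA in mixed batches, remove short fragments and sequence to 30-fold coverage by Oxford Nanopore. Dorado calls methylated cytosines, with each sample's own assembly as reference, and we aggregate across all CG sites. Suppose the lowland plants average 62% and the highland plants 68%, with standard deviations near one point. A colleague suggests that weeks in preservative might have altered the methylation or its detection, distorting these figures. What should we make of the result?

The methyl group of 5-methylcytosine is attached by a stable carbon–carbon bond, and adding or removing it under mild conditions takes enzymes. RNAlater is a concentrated salt solution that precipitates proteins and halts that activity as it penetrates. Its salts are removed during extraction, so the nanopore reads purified DNA with its methyl groups in place.

For storage to explain our result, it would have to change the calls at roughly one CG in seventeen, and do so at one altitude more than the other. Spontaneous deamination over three weeks at 22 °C is orders of magnitude too slow. Some strand breakage is possible, but that shortens reads without changing their methylation. Moreover, all twelve samples had the same storage, and we extracted them in mixed batches.

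We can therefore accept the figures. A six-point gap, with standard deviations near one and six plants per site, is about ten standard errors. Leaves of this clone have clearly higher genome-wide CG methylation at the highland site, about 68% against 62%.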